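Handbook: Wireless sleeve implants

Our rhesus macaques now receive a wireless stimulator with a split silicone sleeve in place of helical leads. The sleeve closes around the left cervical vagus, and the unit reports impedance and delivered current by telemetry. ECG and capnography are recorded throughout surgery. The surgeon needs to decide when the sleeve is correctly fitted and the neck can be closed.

Telemetry readings arise from current crossing whatever tissue fills the sleeve. In rhesus macaques that can include the sympathetic trunk, which often adjoins or merges with the vagus, so normal readings can conceal two nerves.

1. Follow the trunk under magnification across a 3 cm exposure, suspecting fusion wherever it disappears.
2. Dissect it clear before closing the sleeve. Open any shared epineurium gently, protecting the fascicles, because leaving it intact keeps both nerves inside.
3. With the animal breathing unassisted on propofol, apply 30-second biphasic trains (30 Hz, 100 µs per phase) between rests of at least 30 seconds. Brief trains miss the delayed response.
4. Step up from 0.2 mA until breathing repeatedly slows by more than 20% of baseline. Expect little cardiac change.
5. Treat tachycardia as possible sympathetic capture, and inspect, refit, and retest.

The supporting evidence is sparse and comes from helices, so measure thresholds for this sleeve yourself. Passing does not exclude sympathetic fibers within the vagus.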